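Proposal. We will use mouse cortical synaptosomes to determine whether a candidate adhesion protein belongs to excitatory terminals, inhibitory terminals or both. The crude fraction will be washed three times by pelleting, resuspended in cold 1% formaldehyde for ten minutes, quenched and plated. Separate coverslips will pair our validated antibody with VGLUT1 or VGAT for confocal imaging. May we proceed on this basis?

Review. Your assignment assumes that things found together after processing were together beforehand. Chemical preparation can relocate soft material without leaving obvious damage. Muscle set in resin, for example, keeps a recognizable filament lattice even though its spacing has shrunk. In your samples, an inhibitory terminal stuck to an excitatory one could make a protein confined to one class appear in both.

Two steps encourage this. Formaldehyde clumps synaptosomes in suspension even with cold, brief treatment, probably because quenching leaves it able to react. Pelleting aggregates them with no fixative at all.

Before proceeding, cut the spins and holding times to the minimum. Fix in PBS with the crosslinker EGS, 2–2.5 mM for ten minutes, and quench in 50 mM glycine. Let the particles bind by charge to polylysine-coated glass for an hour, without centrifuging, and confirm that your antibodies still work. Then put VGLUT1 and VGAT on the same coverslip. They are largely exclusive, so withhold the assignment if they often coincide.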